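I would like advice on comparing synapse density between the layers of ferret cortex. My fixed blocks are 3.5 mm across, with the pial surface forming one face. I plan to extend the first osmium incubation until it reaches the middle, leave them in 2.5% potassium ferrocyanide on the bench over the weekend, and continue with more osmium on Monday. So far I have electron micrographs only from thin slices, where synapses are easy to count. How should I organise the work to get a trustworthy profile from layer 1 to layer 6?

Settle the weekend bath before counting anything. Ferrocyanide can draw osmium out from exposed faces, and days at room temperature risk disintegration. Layer 1 lies on such a face, so lost stain could masquerade as fewer synapses. Too brief a bath could instead hide synapses in deep layers.

Use a protocol validated for your block size without omitting anything. If there is none, confirm full osmication in spare blocks and give them buffered ferrocyanide for about 1.5, 6, 12, 18 or 24 hours, with identical osmium and processing afterwards. Around 17–22 hours plus further osmium can suit 2 mm brain, but safe limits vary among labs and your blocks are larger.

View surface and central tissue by electron microscopy. Reject times that produce pale borders, pallor around vessels, crumbling or indistinct central membranes, and use the shortest remaining one.

Then count randomly placed volumes in each layer using fixed criteria. As a check, compare the same layer near a cut face and in the interior, where densities should be similar.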